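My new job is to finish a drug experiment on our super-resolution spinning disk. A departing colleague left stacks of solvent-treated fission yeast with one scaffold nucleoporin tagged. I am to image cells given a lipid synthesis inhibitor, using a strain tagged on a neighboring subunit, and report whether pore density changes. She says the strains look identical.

I can't borrow her controls. Tagged nucleoporins can give reproducibly different counts even when they are equally bright neighbors, and that could pass for a drug effect. I'll split one strain between drug and solvent in every experiment, match cell cycle stage, and divide each density by that experiment's solvent mean. Those ratios, across replicates, are my result. The evidence for marker offsets is limited to one SIM pipeline, so I'll measure ours by imaging the new strain beside hers, both untreated, over independent cultures.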